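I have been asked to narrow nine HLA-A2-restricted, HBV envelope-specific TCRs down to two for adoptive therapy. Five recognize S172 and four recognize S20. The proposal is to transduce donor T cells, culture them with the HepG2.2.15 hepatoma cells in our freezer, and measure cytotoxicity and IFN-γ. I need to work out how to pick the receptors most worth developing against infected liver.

My biggest risk is throwing away a useful receptor in round one. HepG2.2.15 replicates HBV, but certain S172 TCRs fail to activate either CD8 or CD4 cells on it. One such receptor, if not more, still kills infected HLA-A2 HepaRG and a HepG2 line with higher envelope output. Killing by my S20 receptors would not make an S172 negative trustworthy.

So my main change is to try varying antigen level and cell background together from day one. I will use HepG2.2.15, a high-envelope HepG2 line and S-transfected HLA-A2 HeLa, with antigen-free counterparts. I need both readouts, since IFN-γ can be weak on the high-envelope line despite killing.

Where a miss leaves a candidate in doubt, I will put strongly expressed, full-length envelope with the matching epitope into the line it missed. I will run empty vector beside it, check expression and repeat both readouts. Recovery means I keep the TCR and record that it might require plenty of antigen. Without recovery, that line tells me nothing unless another receptor for the same epitope responds to it unpulsed.

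Within each epitope, I will rank by function in CD4 cells instead of multimer brightness. CD8 cells go in as well, because some S20 receptors recognize HepG2.2.15 only in that subset.

HeLa cannot show presentation by liver cells, and nobody has established which line best predicts patient liver, so finalists will face infected cells. I will differentiate HLA-A2-transduced HepaRG for four weeks with 1.8% DMSO, infect overnight at an MOI of 200 with 5% PEG, and wait ten days. T cells then go on for 44 hours without hydrocortisone, before I measure IFN-γ, ALT release, HBeAg and viral DNA per well.

Specific recognition of processed antigen anywhere earns a place in round two. I will call a receptor nonreactive only after failure across the panel, including a known presenter of its epitope. I am ordering the extra lines before we start transducing.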